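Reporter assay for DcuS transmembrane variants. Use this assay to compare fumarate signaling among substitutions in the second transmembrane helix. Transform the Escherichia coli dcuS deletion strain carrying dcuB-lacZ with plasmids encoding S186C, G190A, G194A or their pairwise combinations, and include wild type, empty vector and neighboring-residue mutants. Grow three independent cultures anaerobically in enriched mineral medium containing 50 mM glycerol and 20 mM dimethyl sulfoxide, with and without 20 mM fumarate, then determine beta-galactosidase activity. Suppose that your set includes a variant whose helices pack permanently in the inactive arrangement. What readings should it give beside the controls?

The signal begins when fumarate binds the periplasmic domain of DcuS. Movement of the second transmembrane helix activates the kinase, phosphate passes to DcuR, and DcuR induces dcuB-lacZ. Helices fixed in the inactive arrangement interrupt this sequence even if fumarate still binds.

Fumarate can also be respired to succinate, which could alter growth. However, glycerol and dimethyl sulfoxide support anaerobic growth without DcuS signaling, and normalizing activity to cell density handles modest differences in yield. Further along, DcuR might receive phosphate from other donors, but any such background also appears with empty vector and is unlikely to approach full induction. Finally, a variant that is degraded or never reaches the membrane would lose the signal too. That affects the interpretation of a low reading, though not the prediction for a locked protein.

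The variant should therefore give low beta-galactosidase activity both with and without fumarate, near empty vector and at or below uninduced wild type, with little or no induction. Wild type should rise strongly with fumarate, as should neighboring mutants whose substitutions are tolerated. Assigning this pattern to inactive packing in an unknown variant additionally requires showing normal DcuS levels in the membrane fraction.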